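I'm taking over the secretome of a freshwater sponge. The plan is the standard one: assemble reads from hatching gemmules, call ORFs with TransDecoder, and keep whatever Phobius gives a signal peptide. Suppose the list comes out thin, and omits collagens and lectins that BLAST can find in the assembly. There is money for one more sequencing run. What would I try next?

If the sequences are present, I should ask how they get rejected. One program decides where they begin, and the next looks for something that belongs at the beginning. Set the boundary too early and that feature is still there, but too deep to be recognised for what it is.

TransDecoder can do just that, starting upstream of the true codon, after which Phobius may label the signal peptide a transmembrane helix. My missing proteins could be sitting among the supposed membrane proteins, and more reads would leave them there.

So I'd search the rejects first, 5′-partials too, for helices beginning within about 70 residues, adjusting that untested window as needed. I'd trim each to the closest methionine upstream of its helix and rerun Phobius. Any that gain a signal peptide would have their new starts checked against homologs, then go on the list, marked as rescued.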